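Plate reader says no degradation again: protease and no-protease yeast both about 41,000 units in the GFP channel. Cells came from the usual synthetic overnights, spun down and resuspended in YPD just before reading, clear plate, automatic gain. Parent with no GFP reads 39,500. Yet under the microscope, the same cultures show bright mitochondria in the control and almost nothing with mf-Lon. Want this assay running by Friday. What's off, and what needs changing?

The YPD is almost certainly swamping your signal, because it fluoresces strongly in the GFP channel. Your parent without GFP reads 39,500, so about 96% of the reading is background, and automatic gain is scaling to that. The microscope indicates that degradation is working.

Wash the cells twice and resuspend them in PBS. Load 200 µL per well at an OD600 of about 1 in a black plate, with a clear bottom if you want OD from the same wells. Read promptly at about 485 nm excitation and 520 nm emission, shaking first. Fix the gain so that your brightest no-protease sample reaches roughly 70% of the maximum.

Subtract the buffer blank from both fluorescence and OD, divide fluorescence by OD, then subtract the parent's value calculated the same way. Report the protease strain as a percentage of the no-protease control.

Today, read YPD alone beside PBS alone, which should confirm the cause in minutes. Then run twofold dilutions of all three washed strains to find the linear range. A 50:50 mix of control and parent cells should read halfway between them.

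If the control still barely exceeds the parent, the reporter is too dim for your reader, and flow cytometry or quantified microscope images will get you numbers by Friday.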